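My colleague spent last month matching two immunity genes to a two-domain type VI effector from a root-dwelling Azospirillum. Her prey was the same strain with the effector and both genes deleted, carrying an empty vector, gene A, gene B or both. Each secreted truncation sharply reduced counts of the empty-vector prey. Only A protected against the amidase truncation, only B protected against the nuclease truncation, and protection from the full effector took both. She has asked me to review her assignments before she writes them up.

The assignments are sound. Competition against kin misleads when the producer's species resists a delivered domain even without immunity, leaving that domain's partner with nothing to rescue. Such a gap calls for a susceptible second species and an attacker cleared of its other antibacterial effectors. Here, however, each truncation killed the unprotected kin, so both immunity genes received a real test. Each blocked a different domain, and the full effector required both, as expected. She should report A with the amidase and B with the nuclease. This mapping needs no additional prey.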